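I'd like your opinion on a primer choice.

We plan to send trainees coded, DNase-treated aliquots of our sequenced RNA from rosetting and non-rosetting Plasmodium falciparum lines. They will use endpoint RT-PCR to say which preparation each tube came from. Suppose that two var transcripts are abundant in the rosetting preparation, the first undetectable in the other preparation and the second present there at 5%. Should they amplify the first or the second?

Genomic DNA could give bands in every tube, but your DNase treatment addresses that. Favouring a perfectly exclusive candidate can lose a true cause with an imperfect pattern, as when maize geneticists reject a fertility gene because one fertile plant lacks the mutation. Indeed, your first transcript could encode a passenger, apparently co-displayed with the adhesin, even if its antibodies stained nearly every mature infected cell.

That matters only when you assign function. Your trainees are identifying tubes, and a passenger distinguishes these preparations just as well as an adhesin would.

Use the first transcript, since the second could give a band from both. Run the usual housekeeping and no-reverse-transcriptase controls, and score tubes with the specific band as the rosetting preparation.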